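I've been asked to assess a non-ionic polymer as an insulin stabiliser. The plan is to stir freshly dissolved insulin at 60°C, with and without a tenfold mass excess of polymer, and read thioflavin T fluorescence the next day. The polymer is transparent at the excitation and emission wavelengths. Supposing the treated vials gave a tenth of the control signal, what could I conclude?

Most people would worry about the additive absorbing the light, but its transparency disposes of that.

What bothers me is that I'd be counting binding sites in samples with different surroundings. Anything sitting on a site removes it from the count while leaving the material there. ApoE blots can go wrong this way: one antibody under-reads the protein when it carries sialic acid sugars, possibly because they cover its target.

My dye needs access to fibril surfaces, and polymer could settle on them. I might then recommend a stabiliser that merely conceals aggregation.

I don't know that insulin does this. But Aβ42 monomer in non-ionic amphipol can produce abundant fibrils with barely any fluorescence, perhaps because they become coated. Oligomers transferred from detergent into that same polymer stay fibril-free and look almost equally dark.

So I could report only reduced fluorescence. Before claiming protection, I'll make negative-stain electron microscopy grids from both vials once the control has fibrils, plus a polymer-only grid, and compare several fields. Plentiful fibrils would mean the dye is under-reporting, whereas their absence would support suppression.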